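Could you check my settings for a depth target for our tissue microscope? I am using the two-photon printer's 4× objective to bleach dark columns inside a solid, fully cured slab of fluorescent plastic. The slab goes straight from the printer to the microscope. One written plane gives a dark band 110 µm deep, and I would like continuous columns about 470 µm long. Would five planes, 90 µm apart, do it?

Yes, go ahead. Single-layer height becomes misleading when stacked layers of freshly polymerised resin must hold together through solvent development. There, usable spacing can be about a fifth of the estimate and has to be found from developed blocks. Your marks sit in an already solid slab and never meet a developer, so ordinary geometry applies. The length is (N − 1)s + h, for N planes of depth h at spacing s, giving 4 × 90 + 110 = 470 µm. Write the five planes and confirm the length in your first image stack.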